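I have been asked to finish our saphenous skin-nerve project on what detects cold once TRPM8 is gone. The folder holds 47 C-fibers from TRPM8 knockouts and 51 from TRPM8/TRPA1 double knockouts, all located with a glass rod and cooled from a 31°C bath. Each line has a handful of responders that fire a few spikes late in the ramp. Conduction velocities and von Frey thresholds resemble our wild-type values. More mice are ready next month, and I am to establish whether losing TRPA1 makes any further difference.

Before I call these lines alike, I need to know what 47 units could have missed. A class that never appears among n units could still make up about 3/n of the population, here 6%. A few percent of fibers firing several times harder than the rest could carry much of the remaining cold signal, and could be exactly what the second deletion removes. They might respond perfectly well to the rod and simply be too scarce to turn up. Normal velocities and von Frey thresholds cannot exclude that.

So I will add a search with ice in both lines and in wild types.

I will hold the bath at 33–35°C, since 31°C may already be below these fibers' thresholds, and raise the flow for quick rewarming. I will split filaments until each has C-fiber activity and one to five mechanical fields, using those to set the gain for small spikes. Then I will move a 1 cm³ ice cube slowly just above the corium, never touching, and listen for immediate, brisk firing that ends soon after withdrawal.

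At each hit I will place a ring, confirm a single unit, let it rewarm and cool it to about 7°C over 60 seconds. Probing afterward will separate nociceptors from pure thermoreceptors. Every filament goes in the log, including silent and multi-unit ones, because incidence is positive filaments over filaments tested. With hits perhaps a few per hundred, I need at least 100 filaments per knockout.

I will compare spike count, peak rate, threshold and static fraction, meaning near-plateau spikes over all spikes, with the window taken from my temperature trace. Ice favors strong responders, so I will plot the searches separately and calculate percent responders from rod-found units alone. I also need rod-found units at the warmer baseline, or search and temperature will be confounded.

If the double knockouts lack strong responders after equal effort, that is only suggestive. I would then check whether a TRPA1 antagonist suppresses those fibers in single knockouts.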